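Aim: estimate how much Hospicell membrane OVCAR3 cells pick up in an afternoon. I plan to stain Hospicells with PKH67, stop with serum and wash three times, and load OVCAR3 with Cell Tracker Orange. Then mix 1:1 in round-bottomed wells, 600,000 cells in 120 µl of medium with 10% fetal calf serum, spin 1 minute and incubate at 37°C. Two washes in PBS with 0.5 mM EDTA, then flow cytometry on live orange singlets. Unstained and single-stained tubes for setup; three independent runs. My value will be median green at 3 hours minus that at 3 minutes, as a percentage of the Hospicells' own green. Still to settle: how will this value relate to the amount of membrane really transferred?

The first question is whether green could reach OVCAR3 without membrane. Leaked dye would accumulate over three hours and survive the subtraction. However, PKH67 has long aliphatic tails that anchor it in bilayers, and its aqueous solubility is very low. The serum stop and three washes remove most unincorporated dye. To distort a transfer of, say, a few percent, a comparable fraction of donor dye would have to cross the medium and enter recipients, which is unlikely over this interval. Incubating OVCAR3 in supernatant from stained donors would check this, although it would also detect shed vesicles.

Attached Hospicells could also mimic uptake, and each would contribute a whole donor's fluorescence. EDTA washes and singlet gating remove most such pairs, and the remaining bright events would barely shift a median unless they were numerous. Autofluorescence and orange spillover are similar at both times and largely subtract out.

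The value should therefore be a fair approximation of the net membrane acquired by a typical OVCAR3 cell between 3 minutes and 3 hours, expressed as a percentage of one Hospicell's labelled membrane. The plan stands, using linear, compensated intensities and an on-scale donor signal measured at the same settings.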